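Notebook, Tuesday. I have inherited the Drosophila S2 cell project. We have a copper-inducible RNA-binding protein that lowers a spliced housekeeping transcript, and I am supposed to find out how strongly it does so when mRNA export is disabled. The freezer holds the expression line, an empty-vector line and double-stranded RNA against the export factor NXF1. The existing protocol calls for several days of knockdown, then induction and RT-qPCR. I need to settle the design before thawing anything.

My first concern is whether the empty-vector cells will have any transcript left. Blocking export leaves mRNA exposed to the nuclear exosome, and if both lines sink towards background I could mistake a good repressor for a dead one. In budding yeast the remedy is to pair mex67-5 with rrp6Δ. My equivalent is to knock down Rrp6 along with NXF1.

I will give both lines four treatments: control RNA, NXF1 RNA, Rrp6 RNA and the combination, keeping total double-stranded RNA equal. I will verify the knockdowns and take samples before treatment and before induction, since a leaky promoter could cause repression early.

Timing matters next, so I will run an empty-vector pilot. RNAi acts gradually, and I must count from when export actually fails. From then, old cytoplasmic message should fall roughly as 2^(−t/h), with t the elapsed time and h its half-life. I want the earliest harvest at which that pool is mostly gone while spliced RNA is still plentiful enough to show a severalfold fall. Both lines will get copper early enough for the protein to act by then.

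I will measure spliced and unspliced forms separately, in the PCR's quantitative range, against a stable reference. I can try 7SL RNA, provided the knockdowns leave it unchanged. Their ratio won't give me splicing efficiency, since either form can be degraded. My result will be 1 − S(regulator)/S(empty vector), with S the normalised spliced level at the same treatment and time, reported alongside the baseline value.

The yeast evidence is slim, results differ among labs, and flies are an extrapolation. I therefore need to see Rrp6 knockdown raise the blocked control, the regulator push it back down, and in situ hybridisation place the RNA in the nucleus after double knockdown. If NXF1 knockdown alone leaves plenty, I can drop the extra treatment. If the control stays barely detectable, I will suspect another nuclease and record the test as uninformative.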